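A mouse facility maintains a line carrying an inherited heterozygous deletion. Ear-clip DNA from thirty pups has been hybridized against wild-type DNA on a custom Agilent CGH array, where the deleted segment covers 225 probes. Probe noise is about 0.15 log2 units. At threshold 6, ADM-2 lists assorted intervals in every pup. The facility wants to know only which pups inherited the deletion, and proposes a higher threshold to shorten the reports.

Each probe reports the log2 ratio of test to reference DNA, plus noise of spread σ. One copy against two gives −1, and three against two gives +0.58. Averaging n probes reduces independent noise to σ/√n, so an interval with mean m scores roughly

S = |m| × √n / σ.

With σ = 0.15, a real three-probe gain scores about 6.7, while an artifact of 0.2 across fifty probes scores about 9.4. No threshold keeps the first and rejects the second. A search for tiny variants therefore needs permissive calling followed by a check on individual probe amplitudes.

Here, however, the only variant sought covers 225 probes, so

S ≈ 1 × 15 / 0.15 = 100.

Even with its ratio compressed by half, it would score about 50. There is no marginal true call to protect, and the facility can raise the threshold as proposed. Set it to 15, for example, check that a known carrier is called and a wild-type animal is not, and score each pup for a loss at the expected coordinates.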